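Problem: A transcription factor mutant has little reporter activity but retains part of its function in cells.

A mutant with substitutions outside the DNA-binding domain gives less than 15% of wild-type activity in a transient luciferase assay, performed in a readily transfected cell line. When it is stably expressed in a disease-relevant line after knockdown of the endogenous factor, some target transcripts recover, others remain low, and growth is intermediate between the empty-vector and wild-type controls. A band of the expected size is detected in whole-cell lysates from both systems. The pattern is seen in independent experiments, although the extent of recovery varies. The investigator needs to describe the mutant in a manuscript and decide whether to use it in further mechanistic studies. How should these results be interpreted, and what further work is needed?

The mutant is best described as a partial loss-of-function allele. The reporter measures activation of one plasmid element in another cell type, whereas endogenous genes have chromatin and partner factors that can compensate for a defect. Suitable wording would be: "The mutant retained less than 15% of wild-type reporter activity but partially restored target gene expression and growth."

The likeliest explanation is a general weakening, with only the most sensitive targets recovering. Next is unequal dosage or residual endogenous factor, either of which could also explain the variable recovery. A band in whole-cell lysate does not establish equal nuclear abundance. The third possibility is the selective loss of an interaction that only some genes require.

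First, quantify nuclear mutant and wild-type protein and the endogenous knockdown in at least three independent rescues, comparing both with empty vector. If recovery tracks expression or incomplete knockdown, match the levels by sorting or inducible expression, and use a knockout or degron if depletion remains inadequate. Running the reporter in the disease-relevant line will show whether cell type contributes. If it uses an isolated binding element, test the native promoter of a recovered gene alongside it. An isolated repeat can understate an EWS/FLI mutant's activity, though whether this extends to other factors is uncertain.

The most informative experiment is then to titrate wild type and mutant, measuring about five recovered and five unrecovered transcripts at 24 to 48 hours, before growth differences confound the results. If low-dose wild type reproduces the mutant pattern, the mutant is simply weak. If the mutant fully restores some genes but fails at others that respond to low-dose wild type, the defect is selective.

A selective defect would justify RNA-seq and CUT&RUN or ChIP, since substitutions outside the DNA-binding domain can still alter occupancy. Lost binding would point to recruitment or chromatin access, while retained binding without activation would point to cofactors. A uniformly weak mutant remains useful for relating activity to growth. In either case, use a DNA-binding-dead mutant as the inactive control.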